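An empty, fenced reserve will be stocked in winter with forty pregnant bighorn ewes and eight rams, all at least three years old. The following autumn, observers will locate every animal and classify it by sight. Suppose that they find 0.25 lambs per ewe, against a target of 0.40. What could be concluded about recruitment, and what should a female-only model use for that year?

Model answer: Failure to conceive after the move cannot be responsible, because the ewes arrive pregnant.

A low ratio based on visual classes raises the possibility that nonbreeders have padded the denominator. In established herds, yearlings of both sexes are probably often taken for ewes, which makes adults seem less productive than they are. For that to happen, there must be yearlings present. Here the founders are all mature, their offspring are still lambs, and the fence excludes immigrants, so there are none.

The ratio can therefore be read at face value. Recruitment to autumn would truly have missed the target, through losses before or after birth that this count cannot separate. For that year, the model should use ordinary lambs per ewe, halved for sex, giving 0.125 female lambs for each adult female alive at the autumn census.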